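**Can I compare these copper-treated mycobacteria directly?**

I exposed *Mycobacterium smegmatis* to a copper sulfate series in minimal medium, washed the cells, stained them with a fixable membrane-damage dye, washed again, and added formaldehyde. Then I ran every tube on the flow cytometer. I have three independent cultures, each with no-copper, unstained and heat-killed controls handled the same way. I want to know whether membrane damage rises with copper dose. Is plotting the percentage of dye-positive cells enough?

**Best answer**

An aldehyde can push copper killing in either direction, depending on when living cells encounter it. In cultured *M. tuberculosis*, methylglyoxal increases killing when it arrives with copper but appears protective if given first. Para-hydroxybenzaldehyde increases killing when given a day ahead but appears protective if given simultaneously. Anyone testing a new sublethal aldehyde alongside copper should therefore try both orders.

Your formaldehyde went in after copper exposure and staining had finished. It serves as a fixative, and the dye had already recorded the damage. No cell faced the copper challenge during or after aldehyde treatment, so you have no reason to add a second schedule.

Go ahead with your plot. Set the positive gate using the unstained, no-copper and heat-killed controls, and apply it consistently. For each tube, calculate 100 × dye-positive single cells / all single cells. Plot that against copper concentration, showing each independent culture, and treat the cultures as your replicates. Label the axis as membrane damage, since dye exclusion does not establish that a cell can form a colony.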